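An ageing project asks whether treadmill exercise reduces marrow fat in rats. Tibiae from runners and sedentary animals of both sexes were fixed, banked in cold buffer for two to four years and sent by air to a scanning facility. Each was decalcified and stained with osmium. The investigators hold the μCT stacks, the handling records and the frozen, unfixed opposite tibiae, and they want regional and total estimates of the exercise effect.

Osmium marks the lipid that remains in a specimen, so measured fat equals original fat minus lost fat, or M = F − L. Simple thresholding assumes that L is zero.

If the proximal cortex ruptures and marrow escapes, L becomes positive there while distal marrow can stay put. Proximal and total readings fall, and good distal staining says nothing about the loss. Dividing by cavity volume V gives (F − L)/V, which is still too low because the emptied space remains in V.

Between groups, the measured difference is ΔF − ΔL. Greater loss in sedentary rats could hide an exercise effect, and greater loss in runners could invent one. With no established correction for L, we must find the bones that kept their marrow.

1. List each bone's storage time, transport and batch.
2. Examine all cross-sections blind to group, with contrast showing the decalcified cortex. Look especially along the proximal shaft for a split with missing or escaping marrow. Neither vascular canals nor sparse staining alone qualify.
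3. Assign intact or ruptured labels before contour interpolation can bridge gaps.
4. Define proximal as growth plate to tibia-fibula junction, and distal as below it. Using one threshold inside the cavity, calculate M = voxel count × voxel volume and percentage fat = 100 × M/V.
5. Count ruptures by group, sex and handling.
6. Within sex and exercise group, compare ruptured and intact bones in each region. The prediction is lower proximal and total fat with similar distal fat.
7. Estimate proximal and total effects from intact bones alone. Include undamaged distal regions if the comparison permits, report regional sample sizes and plot ruptured bones separately.
8. Where a group lacks intact bones, report lower bounds and treat null results as inconclusive.
9. Cross-check with Adipoq and Fabp4 qPCR in the opposite tibiae, remembering that expression need not mirror volume.

The evidence is limited and comes from mice, with neither storage nor flight a proven cause. Steps 2 and 6 test whether it carries over to these rats.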